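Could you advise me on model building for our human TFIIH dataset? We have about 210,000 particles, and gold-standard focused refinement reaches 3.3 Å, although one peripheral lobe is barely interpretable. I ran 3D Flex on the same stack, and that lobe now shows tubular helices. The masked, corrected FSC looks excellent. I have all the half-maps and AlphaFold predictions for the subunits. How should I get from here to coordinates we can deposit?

Your two 3D Flex half-maps share one deformation model, so they can contain correlated noise. If it sits mainly in the solvent, a tight mask removes the evidence. The noise-substitution correction deals with correlation caused by masking, so you still need to look without a mask.

1. Keep the focused refinement as your control.

2. For each reconstruction, take the unfiltered half-maps and compute FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), summing their Fourier coefficients within each shell. Do this unmasked, then with one common tight mask.

3. Inspect the unmasked curves right out to Nyquist, because this decides everything else. An earlier fall than the masked curve is normal. A late plateau, bump or rise that the control lacks suggests overfitting, and you should record where it starts. If both have it, look for a common cause, such as duplicate particles.

4. Compare density and local resolution between the maps, treating the core and lobe separately.

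5. If the tail stays near zero and the density is better, go ahead and refine against the flexible map to its local resolution.

6. If the tail is suspect, disregard detail at or finer than its start, however good the masked number is. Use the flexible map only for the lobe, and only if the lobe is resolved at clearly coarser resolution. Low-pass filter to its local resolution or slightly coarser, and fit your predictions with distance restraints, without interpreting side chains. Then refine all of TFIIH against the 3.3 Å map, keeping reference restraints.

7. Confirm that the helices sit in the filtered density, and calculate the model-map FSC against the focused map. Report masked and unmasked curves, and say which map supported each region.

Your map may well pass. How often this happens, its exact cause and its effect on protein density are unsettled, and passing does not rule out all bias.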